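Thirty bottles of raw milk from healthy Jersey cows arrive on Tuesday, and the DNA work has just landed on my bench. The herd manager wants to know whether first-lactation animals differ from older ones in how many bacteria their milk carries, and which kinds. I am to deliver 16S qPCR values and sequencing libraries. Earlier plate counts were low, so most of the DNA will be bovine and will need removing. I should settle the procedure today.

A Ct from milk reflects whatever survives the preparation, starting with a few bacteria spun out of a great deal of casein. If I spin the milk untreated, they pack together in a clot. I might be tempted to dissolve that quickly with EDTA, since the amounts seem sufficient, but I should expect Ct values almost two cycles higher than with EDTA added beforehand. By (1 + E)^ΔCt, with efficiency E near 1, that is three- to fourfold less signal. Lingering casein probably gets in the way of proteinase K.

So my first move is to bring 45 mL of milk to 30 mM EDTA, using 3 mL of 0.5 M stock (pH 8.0) plus 2 mL TE. Then I spin (13,000 × g, 20 minutes, 4 °C), check for clots, and take off the fat and all but 1 mL. I resuspend, spin again (16,000 × g, one minute) and keep the pellet in 100 µL.

To remove cow DNA, I add 880 µL quarter-strength Ringer's and 20 µL of 20 mg/mL proteinase K, hold at 55 °C for 30 minutes, spin (5,000 × g, five minutes) and discard the liquid. Next comes 10 U DNase I in 100 µL magnesium-containing buffer, with 20 minutes at 37 °C and 10 at 85 °C.

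The bacteria get half an hour of lysozyme and mutanolysin, half an hour of proteinase K, bead-beating and a column. Beads alone would shortchange staphylococci and streptococci. For libraries I will stay near 20 cycles plus 10 for barcoding, pooling replicates if needed.

Total DNA should drop around tenfold, so my test of success is 16S signal above the blanks. The case for early EDTA is slim and says nothing about composition. On Monday I will try both orders in replicate on one spare milk, with template dilutions, then fix one order for both age groups.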